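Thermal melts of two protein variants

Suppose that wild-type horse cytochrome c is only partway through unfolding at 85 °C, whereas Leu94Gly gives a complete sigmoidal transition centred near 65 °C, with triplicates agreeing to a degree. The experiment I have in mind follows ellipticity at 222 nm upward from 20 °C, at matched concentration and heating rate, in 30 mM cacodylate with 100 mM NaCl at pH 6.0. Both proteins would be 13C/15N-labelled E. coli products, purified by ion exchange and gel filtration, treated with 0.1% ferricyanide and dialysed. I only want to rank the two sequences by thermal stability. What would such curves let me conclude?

If this ranking turned out wrong despite tight triplicates, I would look first at the haem's oxidation state. Reduced cytochrome c is much more stable than the oxidised form, so reduced wild type compared with oxidised mutant could give a large, reproducible gap that ellipticity at 222 nm would not explain. But 0.1% ferricyanide is about 3 mM, ample for ordinary protein concentrations, and both samples are then dialysed and melted without reductant. Most of the wild type would have to become reduced again to create the gap, which is unlikely. The absence of the sharp 550 nm band would confirm this easily.

The isotope labels are another feature that repeats would not test. However, 13C and 15N barely alter bonding or packing, and any melting shift should be roughly a degree or less. Both proteins carry the labels, so explaining your result would require a sequence-specific effect many times larger than is plausible.

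I would also consider aggregation at high temperature, which can make midpoints depend on concentration and heating rate. You have matched both, and the wild type remains largely folded at temperatures where the mutant has already unfolded. Irreversibility would limit thermodynamic analysis, but is very unlikely to reverse that order. The order also makes structural sense, because Leu94 packs at the conserved contact between the terminal helices, and glycine both removes that packing and weakens the helix.

You could conclude that Leu94Gly is substantially less thermally stable than wild type in the oxidised state in this buffer. Report an apparent midpoint near 65 °C for the mutant and an incomplete transition at 85 °C for wild type, suggesting a gap of roughly 15–20 °C or more. Without its unfolded baseline you cannot assign wild type a precise midpoint, but you do not need one for the ranking.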